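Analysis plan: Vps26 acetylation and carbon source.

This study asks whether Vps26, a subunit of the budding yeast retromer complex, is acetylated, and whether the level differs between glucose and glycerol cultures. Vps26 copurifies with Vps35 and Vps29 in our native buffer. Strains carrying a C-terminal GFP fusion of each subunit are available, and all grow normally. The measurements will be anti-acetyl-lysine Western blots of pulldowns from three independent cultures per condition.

The primary measurement will come from untagged Vps26 recovered through Vps35-GFP. Direct capture of Vps26-GFP could give a false negative, because a terminal tag can suppress modification of the protein carrying it without disturbing growth or assembly.

Washes will be mild enough to preserve the complex. Each eluate will be divided between a silver stain and blots with two independent anti-acetyl-lysine antibodies, since these recognize different sites. A pilot gel must separate Vps26 from the bait and neighboring proteins, and mass spectrometry will confirm the band.

The outcome for each culture and antibody will be the acetyl-lysine signal at the Vps26 band divided by the amount of Vps26 recovered. Carbon sources will be compared on this ratio. An absence of signal on Vps35-GFP will be recorded as inconclusive.

Evidence for suppression by tags is limited and comes from the septin Shs1, so Vps26 may be unaffected. Its fusion will nevertheless enter later experiments only if its ratio matches that of untagged Vps26. Because the partner's tag could also matter, Vps29-GFP will serve as a second bait if it resolves from the target.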